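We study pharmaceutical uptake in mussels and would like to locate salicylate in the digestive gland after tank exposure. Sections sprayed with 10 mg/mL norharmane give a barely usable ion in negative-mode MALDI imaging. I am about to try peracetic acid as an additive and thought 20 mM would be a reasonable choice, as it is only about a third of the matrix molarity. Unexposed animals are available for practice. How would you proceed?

Aim much lower, because suppression starts well below the matrix molarity. Even 10 mM tends to underperform plain norharmane, while 1 mM changes little, so widely spaced trials can overlook the gain near 5 mM. Mussel tissue is untested and needs its own check. Dry identical salicylate droplets on unexposed gland sections, three per condition, and spray with 0, 2, 3.5, 5 and 7 mM additive. Compare mean m/z 137.02 intensities and examine the crystals on the gland, since coarsening accompanies signal loss. Among finely, evenly coated conditions that clearly beat zero, take the strongest signal, resolving ties toward less additive.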